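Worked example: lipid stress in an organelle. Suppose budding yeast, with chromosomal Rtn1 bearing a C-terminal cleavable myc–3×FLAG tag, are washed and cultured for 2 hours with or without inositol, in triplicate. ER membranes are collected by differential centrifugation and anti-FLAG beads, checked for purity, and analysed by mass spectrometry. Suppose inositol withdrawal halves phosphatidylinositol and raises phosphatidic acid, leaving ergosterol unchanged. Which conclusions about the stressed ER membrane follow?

Two hours without inositol remodels the ER's phospholipids, leaving a membrane with half as much phosphatidylinositol (PI), more phosphatidic acid (PA) and the same ergosterol content. The lipid stress therefore involves a change in phospholipid composition without sterol accumulation or loss.

The pattern follows from the pathway. PA is converted to CDP-diacylglycerol, which combines with inositol to make PI. When inositol runs short, PI synthesis slows while growth and turnover continue to dilute and consume it, and the upstream precursor accumulates. The extra PA should help retain the repressor Opi1 at the ER, allowing INO1 expression. Replacing a bulky headgroup with a small one may also alter packing, although these measurements do not directly establish membrane physical properties or signalling.

One might ask whether tagging Rtn1, which helps shape ER tubules, distorts this response. Both sets of cultures carry the same tag, so a baseline effect cannot create the difference between them. The tag would have to change the response to inositol itself. That is unlikely for a short addition to a chromosomally expressed structural protein with no direct role in PI synthesis, particularly as yeast tolerate even the loss of Rtn1 well. The changes are also those expected from substrate shortage.

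Given the purity checks and agreement among triplicates, the lower PI and higher PA can be attributed to inositol withdrawal acting on the ER membrane.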